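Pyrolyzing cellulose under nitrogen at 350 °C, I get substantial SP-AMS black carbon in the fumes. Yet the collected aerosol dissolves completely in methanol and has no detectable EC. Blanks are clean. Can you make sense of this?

Your black carbon signal is almost certainly an artifact. At 350 °C, cellulose gives off levoglucosan and other tar components, and it is far too cool to form soot. The solubility and EC results both support that. Clean blanks don't rule out an artifact that comes from the sample itself.

My first suspect is that the instrument makes the carbon. Brown tar that absorbs even weakly at 1064 nm may heat and char in the laser, giving real carbon clusters from particles that arrived with no BC. Fit the clusters through C25+ at high resolution. Ordinary soot gives mostly C1+ to C4+, so a signal dominated by C5+ and larger clusters suggests charring. Neither peak fitting nor laser-off subtraction removes that. Recalculate BC from C1+ to C4+ only, calibrating on the same four ions and constraining C1+ from C3+. That cutoff suits smoldering smoke but may not carry over to pure pyrolysis fumes, so check that BC falls to near zero, matching your EC.

The other possibility is organic fragmentation. Oxygenated organics produce some C1+ and other small carbon ions, which the software can assign to BC. BC's low relative ionization efficiency, about 0.2 against 1.4 for organics, then magnifies the error. The huge anhydrosugar peak at m/z 60.021 can also spill into the C5+ fit at 60.000. The fix here is to tighten the peak fits and subtract the organic contribution using laser-off ratios.

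To separate these, switch the laser off while sampling steady fumes, leaving the tungsten vaporizer on. If the carbon ions persist, it's fragmentation or fitting. If they vanish, or fall far more than the organics, charring is likely. Then step down the laser power and compare with Regal Black, since material that must char first should lose signal sooner. If you have no tungsten vaporizer, use a conventional AMS for the laser-off comparison.

For confirmation, filter the methanol extract, atomize it, dry it and sample it, with pure levoglucosan as a control for fragmentation. Apparent BC from the extract shows that soluble material is enough to produce the signal.

I'd report EC as below detection and quantify the organics with the laser off. Keep these spectra, because the same interference could inflate BC in any smoldering experiments you run.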